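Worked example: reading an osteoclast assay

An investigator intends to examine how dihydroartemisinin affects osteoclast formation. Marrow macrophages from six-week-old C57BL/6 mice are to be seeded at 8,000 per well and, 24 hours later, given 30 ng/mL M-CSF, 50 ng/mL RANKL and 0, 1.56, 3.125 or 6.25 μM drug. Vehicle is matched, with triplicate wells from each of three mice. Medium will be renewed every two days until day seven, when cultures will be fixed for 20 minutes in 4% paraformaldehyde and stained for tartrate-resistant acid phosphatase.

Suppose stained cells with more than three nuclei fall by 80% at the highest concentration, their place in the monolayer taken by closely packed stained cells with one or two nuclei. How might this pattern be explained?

Let's ask what this assay relies on. It needs precursors that survive in M-CSF, respond to RANKL and lie close enough to fuse. Young mouse marrow macrophages are the standard material, so we can follow the usual sequence of acquiring tartrate-resistant acid phosphatase and then fusing.

Could dihydroartemisinin simply kill the cells or slow their growth? It can at micromolar concentrations, and sparse cells fuse poorly. But to explain an 80% fall, we would need substantial depletion, whereas we have a closely packed monolayer. Selective death of mature osteoclasts should tend to leave gaps and remnants, so that is also less likely.

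Could the drug prevent differentiation altogether? The remaining cells are stained, so they have made at least part of the RANKL response. Staining appears early and is not very quantitative, however, so partial dampening of that programme remains compatible.

The likeliest explanation is that the drug lets precursors survive and become phosphatase-positive preosteoclasts, but blocks or delays their fusion and later maturation. Nuclei that would have been pooled in giant cells remain in many small ones. We could confirm this by counting total nuclei and the fraction within multinucleated cells, then measure NFATc1, DC-STAMP and Atp6v0d2 to locate the affected step.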